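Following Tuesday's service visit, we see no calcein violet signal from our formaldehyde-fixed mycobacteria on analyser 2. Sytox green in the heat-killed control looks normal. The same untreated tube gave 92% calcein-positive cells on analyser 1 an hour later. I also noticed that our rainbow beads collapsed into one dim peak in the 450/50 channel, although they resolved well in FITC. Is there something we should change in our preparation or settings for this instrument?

Leave your preparation alone, because this points to a fault in analyser 2's violet laser or detection path. The same tube works on analyser 1, the beads fail too, and normal FITC and Sytox signals show that the blue side is working.

Run the beads and look at another violet channel, such as 525/50. If all violet channels are poor, start with the first two checks. If only 450/50 fails, go to the third.

1. Confirm that the violet laser is enabled and warmed up, and that your usual configuration is loaded.
2. Run the instrument QC and compare the violet laser delay with a report from before Tuesday. Fluidics work can shift the timing, losing violet signals while blue looks normal.
3. Check that the 450/50 filter and any associated dichroic are in the right slots and fully seated, and that the detector voltage hasn't been reset.

If those don't fix it, call the engineer back to check alignment, laser output and the detector connection, and send bead plots from both analysers. Don't turn up the voltage to compensate, since that won't restore resolution.

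Use analyser 1 until the bead peaks resolve as before, keeping fixed samples dark at 4°C. Ask the facility to warn anyone who has collected violet data since the service.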